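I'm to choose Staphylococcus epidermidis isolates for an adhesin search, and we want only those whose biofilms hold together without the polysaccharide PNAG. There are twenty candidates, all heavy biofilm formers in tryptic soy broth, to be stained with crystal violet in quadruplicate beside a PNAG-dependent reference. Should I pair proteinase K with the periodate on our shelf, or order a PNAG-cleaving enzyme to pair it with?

Too little biomass is the usual worry with detachment, but these isolates should stain far above background.

What bothers me more is that I'd be selecting on something failing to happen. A structure that survives an attack on one component can do without that component only if the attack really disabled it. A polymer can be chemically damaged along its length and still bear a load.

Here the polymer is PNAG, and periodate opens its sugar rings without severing the backbone. That is probably why some S. epidermidis biofilms that need PNAG stay put in periodate. If one of them also needs protein, proteinase K will strip it, and I'll enrol exactly the sort of isolate we meant to exclude. The reference wouldn't warn me, since it can detach while others resist. Some labs see no such resistance, so I have to find out whether we do.

I'll order the enzyme, dispersin B, because surviving periodate doesn't show that PNAG is dispensable. Washed wells will get 20 µg/ml for 30 minutes at 30°C, and parallel wells proteinase K at 100 µg/ml for two hours at 37°C, each against its own buffer. I'll add periodate wells and an anti-PNAG dot blot, looking for producers that resist periodate but yield to dispersin B. Anything removed by both enzymes is mixed. Only isolates that are protease-sensitive, dispersin-resistant and blot-negative go into the search.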